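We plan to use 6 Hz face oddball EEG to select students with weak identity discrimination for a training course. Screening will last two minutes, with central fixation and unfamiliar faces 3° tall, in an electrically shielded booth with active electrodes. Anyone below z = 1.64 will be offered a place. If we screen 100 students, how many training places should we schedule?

Best answer: People usually fear that electrical interference will spoil so short a recording, but your booth and electrodes should keep that in hand. The bigger issue is that you define a deficit by a missing response to something small and quickly gone. A display like that can depress the response in ordinary observers, possibly by putting fine distinctions beyond the reach of one glance. The count of failures then says as much about the display as about the people.

With your 3° faces, expect about half the students to qualify, despite central fixation. Many would pass on another attempt, making the course look effective even if it did nothing. Requiring a pass at each of five positions would be worse, since only about one in seven manages that at this size.

Enlarge the faces to about 6.7°, beyond which detection gains little, and put fixation just below the nasion, a reasonable single position though not a proven optimum. Expect around 14 of your 100 to miss. Schedule those as retests, at the same size, with fixation on each eye, the nose and the mouth. Offer training places only to those whose identity response stays weak across positions with the larger faces.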